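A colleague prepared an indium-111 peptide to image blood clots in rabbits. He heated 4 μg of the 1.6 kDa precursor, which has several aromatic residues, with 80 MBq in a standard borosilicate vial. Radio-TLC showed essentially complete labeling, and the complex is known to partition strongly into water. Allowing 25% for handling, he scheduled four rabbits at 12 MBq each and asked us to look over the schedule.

The schedule assumes that the tracer will leave the vial. A few micrograms of peptide with hydrophobic residues can leave over 80% of the activity on untreated glass, however hydrophilic the whole complex is. TLC cannot reveal this because it samples only liquid. Until recovery is measured, he should count on less than 16 MBq, enough for one rabbit at most.

He should move to silanized glass and label 4, 12 and 24 μg with his usual volume and heating, keeping one untreated vial for comparison. For each, he should assay both the withdrawn solution and the emptied vial. Recovery is the decay-corrected withdrawn activity divided by the starting activity. He can then confirm a modest mass with repeatable recovery at full scale, and book animals from starting activity × recovery × radiochemical purity × decay factor.

Extra peptide need not spoil the images, since target uptake can be highest at intermediate molar activity. That evidence comes from tumors, however, so clot uptake needs its own biodistribution check. The size of the loss is also thinly documented. If his present vial releases nearly everything, he can keep it.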